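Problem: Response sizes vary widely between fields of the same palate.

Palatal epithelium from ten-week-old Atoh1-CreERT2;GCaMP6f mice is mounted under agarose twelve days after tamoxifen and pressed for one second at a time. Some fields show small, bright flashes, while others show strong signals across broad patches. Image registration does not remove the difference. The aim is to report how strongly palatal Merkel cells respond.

Check cell identity. In adult oral epithelium, this driver can label mostly non-Merkel cells, which also respond to pressing. That finding has limited support, so test your cross: stain for GFP and keratin 8 (K8), then divide double-positive area by GFP-positive area. Unless nearly all label is K8-positive, credit only individually confirmed responders as Merkel cells. Prefer VGLUT3-Cre for further recordings, and validate it too. Measure single cell bodies 9–12 µm across and exclude irregular patches. If you extend to gingiva, accept only cells in clusters.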